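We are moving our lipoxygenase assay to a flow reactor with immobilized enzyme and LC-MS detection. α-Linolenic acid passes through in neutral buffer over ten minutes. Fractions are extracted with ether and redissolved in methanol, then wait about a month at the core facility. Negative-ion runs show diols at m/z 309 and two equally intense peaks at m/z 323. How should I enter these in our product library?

Flag them as probable 9-methoxy-16-hydroxy artifacts. Unlike short-lived leukotriene A4, the 15,16-epoxytriene from this substrate apparently withstands even 30 minutes in neutral buffer plus ether extraction. While your samples queue, methanol can slowly open it, giving a 1:1 pair of mass 324.

The evidence is limited, so verify this. Inject part of a new fraction immediately, avoiding acidic eluent, and store portions in methanol and dry acetonitrile at matching temperatures. If m/z 323 rises only in methanol, record the pair as epoxide-derived solvent adducts and submit future fractions promptly in acetonitrile.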